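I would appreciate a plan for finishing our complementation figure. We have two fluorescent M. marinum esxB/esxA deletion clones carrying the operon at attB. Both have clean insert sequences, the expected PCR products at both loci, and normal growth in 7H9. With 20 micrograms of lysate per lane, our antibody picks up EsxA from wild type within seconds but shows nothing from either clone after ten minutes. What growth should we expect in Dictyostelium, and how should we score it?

Keep both clones and provisionally expect roughly wild-type growth. The EsxA needed inside amoebae seems to lie below what a western can reveal, even when the positive control develops quickly.

Few data support this, so test both beside wild type and the deletion in at least three independent infections with matched starting loads. Measure fluorescence fold change over 72 hours at 25°C, and score (complement − mutant)/(wild type − mutant). Reproducible scores near one demonstrate growth rescue whatever the blot shows. Include both clones in the figure, with expression in its own panel.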